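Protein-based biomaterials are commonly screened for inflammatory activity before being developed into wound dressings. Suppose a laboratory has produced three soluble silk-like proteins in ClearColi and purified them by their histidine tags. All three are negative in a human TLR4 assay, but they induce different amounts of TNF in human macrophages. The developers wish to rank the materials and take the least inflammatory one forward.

Such a ranking may reflect how much bacterial material accompanies each protein. Altering the host's LPS prevents human TLR4 activation but leaves other stimulants, with TLR2-activating lipoproteins the likeliest culprits. Polymyxin B resin, although sold for endotoxin removal, can markedly diminish their activity and should remain in the purification.

Each protein is brought to 1 mg/ml in phosphate-buffered saline at pH 7.4. Resin, at 200 µl per milligram, is rinsed twice in endotoxin-free PBS and mixed with it for 8 hours at room temperature. The bead-free solution is sterile-filtered and its concentration redetermined. Because these conditions are not broadly validated, a small portion is first checked for solubility and recovery.

The choice of verification cells is critical. A line can be highly sensitive to synthetic lipopeptides yet react feebly to these impurities, probably for want of CD14. Matched titrations of treated and untreated protein therefore go onto THP-1 NF-κB reporters expressing additional CD14, MD2 and TLR4, with buffer, ultrapure LPS and lipopeptide controls. The goal is a buffer-level reading at the intended dose. Macrophage testing is then repeated beside an identically processed empty-vector preparation.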